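Dear student,

Enzyme cycling is meant to measure tiny amounts of oxidised glutathione in blood. A protective reagent must first be removed with solvent, and if you use dichloromethane, samples read low against untreated standards. Dissolved solvent probably follows them into the assay and slows the enzyme.

Parasite testing in cats has a related difficulty. DNA prepared from faeces with magnetic beads can still contain PCR inhibitors, so infections go unseen. Washing the faeces beforehand with chloroform and methanol reduces this. One interference apparently comes from the procedure and the other from the animal, but both outlast the preparation.

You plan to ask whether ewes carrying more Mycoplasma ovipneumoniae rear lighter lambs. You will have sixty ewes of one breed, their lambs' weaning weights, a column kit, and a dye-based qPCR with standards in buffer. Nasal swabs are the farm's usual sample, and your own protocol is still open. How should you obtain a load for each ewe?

You will be reading complex extracts off a clean curve, which makes any hindrance to the reaction look like a shortage of target. Your standards match the untreated glutathione, and nasal material matches the faeces. Loads would read low, perhaps unevenly, and a real link with lamb weight could be obscured. Don't borrow the solvent wash, whose value for swabs is unknown.

What we do know is that column-extracted nasal swabs can be so inhibited that a tenfold dilution finds several times more positives, yet still misses most carriers. Use nasopharyngeal swabs, which bring more target, less background DNA and less inhibition. Run each extract neat and at 1:10, checking melt peaks. If the diluted well lags by clearly less than 3.3 cycles, or amplifies alone, take its estimate and multiply by ten. Then check with a further dilution that it is itself free of inhibition.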